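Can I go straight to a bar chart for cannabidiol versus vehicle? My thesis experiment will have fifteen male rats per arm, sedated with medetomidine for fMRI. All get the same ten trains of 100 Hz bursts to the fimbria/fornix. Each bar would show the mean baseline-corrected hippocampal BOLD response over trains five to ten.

Best answer: Sort the sessions first. In rats prepared this way, the opening response either subsides quickly or stays raised, and the latter sessions have bigger late responses despite baseline correction. Your bars could differ through the mix alone.

With dosing concealed, superimpose normalized dorsal hippocampal traces from the stimulated side and mark which recover before train two. State each arm's counts. If both types appear, pool only if their late responses clearly agree under vehicle. Otherwise compare arms within one type and, since cannabidiol might affect which type occurs, plot the pooled bars alongside.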